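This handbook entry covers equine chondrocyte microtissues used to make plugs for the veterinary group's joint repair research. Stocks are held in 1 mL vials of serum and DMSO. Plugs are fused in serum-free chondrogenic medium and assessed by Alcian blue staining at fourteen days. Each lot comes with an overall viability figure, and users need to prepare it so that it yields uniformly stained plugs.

Direct dilution can kill surface cells, presumably by oncotic shock, leaving lasting glycosaminoglycan-poor seams despite good overall viability. Use warm solutions.

1. Thaw at 37 °C and wash each vial's contents in 10 mL of DMSO-free medium containing 90% serum, so that DMSO leaves while protein stays high.
2. Soak for five minutes each in 50% and then 10% serum, so that protein falls gradually.
3. Wash and resuspend in serum-free medium to clear the remaining serum.
4. Check surfaces by confocal live/dead imaging, because evidence is thin and horse cells need their own validation.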